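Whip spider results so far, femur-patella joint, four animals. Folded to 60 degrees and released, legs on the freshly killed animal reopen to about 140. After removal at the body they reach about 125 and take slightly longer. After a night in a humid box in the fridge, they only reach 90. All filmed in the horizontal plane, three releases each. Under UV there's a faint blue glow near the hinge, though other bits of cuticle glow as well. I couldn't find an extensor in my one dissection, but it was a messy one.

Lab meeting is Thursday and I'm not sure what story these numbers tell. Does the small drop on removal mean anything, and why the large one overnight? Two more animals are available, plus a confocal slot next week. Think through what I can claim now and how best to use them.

You can claim that the joint reopens without pressure from the body, since detached legs keep about 80% of their recovery (65 of 80 degrees). That suggests elastic recoil, but trapped fluid could also do it. Neither the glow nor one messy dissection establishes resilin or a missing extensor.

The small drop may reflect lost pressure or simply time since death. Check whether all four animals show it, averaging releases within each. The overnight drop is probably storage damage, such as stiffened flexors or dried membrane, though slow pressure loss or testing cold could contribute.

I'd use the animals this way:

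1. Before Thursday, film one animal's six walking legs attached, then just after removal. Vent three through the femur, away from the hinge, and retest all six immediately. Recoil surviving venting supports elasticity, while its loss implicates pressure, especially if gentle saline injection restores it.
2. Store two unvented legs overnight and retest at room temperature, then cut the flexor tendons. Recovery after cutting implicates stiff muscle. Fix the third for a careful search for an extensor.
3. Keep the second animal alive until confocal day. Repeat the venting test, then image unfixed hinges at 405 nm excitation alongside ordinary leg cuticle and a dragonfly wing joint. A distinct blue patch that brightens reversibly in alkali would support resilin.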